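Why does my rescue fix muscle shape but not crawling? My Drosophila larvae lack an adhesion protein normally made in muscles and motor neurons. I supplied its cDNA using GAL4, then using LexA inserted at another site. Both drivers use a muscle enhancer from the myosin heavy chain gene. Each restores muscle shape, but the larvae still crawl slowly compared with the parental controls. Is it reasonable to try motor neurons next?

Your enhancer comes from myosin, a locus unrelated to the gene you are rescuing. Matching GAL4 and LexA failures can mislead when both carry a fragment of the studied gene's own enhancer, because that fragment may itself impair one phenotype and conceal its rescue. Your constructs contain no such fragment, and they omit cells known to make the protein. So yes, go ahead. Express the cDNA in motor neurons, then in neurons and muscle together, keeping your parental controls. If crawling stays slow, look at dose, timing and isoform.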